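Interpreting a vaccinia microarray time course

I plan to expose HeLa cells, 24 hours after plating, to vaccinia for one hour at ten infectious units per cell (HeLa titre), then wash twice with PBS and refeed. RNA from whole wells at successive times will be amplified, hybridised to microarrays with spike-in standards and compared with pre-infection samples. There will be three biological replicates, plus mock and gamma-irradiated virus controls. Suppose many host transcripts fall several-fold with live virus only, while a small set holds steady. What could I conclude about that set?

Because RNA is pooled from whole wells, uninfected cells could in principle supply the steady signal. At ten infectious units per cell, titred on HeLa, the Poisson expectation for uninfected cells is about 0.005%. Uneven adsorption or some growth since plating might raise that to a few percent, but masking a several-fold fall would require most cells to escape. The result itself argues against this, since a fivefold fall in other transcripts allows at most about a fifth of the cells to be unaffected. Those cells would also retain transcripts generally, rather than preserve one small set. This concern does not hold up.

Normalisation matters when much of the host message disappears, because forcing arrays to the same median would disguise the decline and make stable transcripts look induced. Spike-ins added in proportion to total RNA before amplification, and used for scaling, largely prevent this. Total RNA is mostly ribosomal and should change far less than the several-fold effect seen here.

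An individual probe could also look flat because it sits at background, is saturated or cross-hybridises with abundant viral RNA. This could remove particular candidates, but is unlikely to explain well-measured transcripts supported by several probes. RT-qPCR on a few would settle it.

The reasonable conclusion is that these transcripts maintain their abundance in infected cells while many others are depleted, so they selectively escape the net loss of host RNA over the period sampled. The mock and irradiated controls tie that loss to live virus, rather than handling or exposure to particles alone. The arrays do not show whether the set persists through slow decay or continued synthesis, nor whether it is translated or useful to the virus. Metabolic RNA labelling would distinguish stability from ongoing transcription.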